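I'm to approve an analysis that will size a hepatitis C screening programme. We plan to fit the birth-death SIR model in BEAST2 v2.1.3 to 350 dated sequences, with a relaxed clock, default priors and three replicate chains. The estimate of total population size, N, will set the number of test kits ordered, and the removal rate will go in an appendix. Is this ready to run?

The order rests on one factor of a product. Early epidemic growth reflects N multiplied by the per-pair transmission rate, β. When data mainly constrain a product, one factor can be far too high and the other far too low while the fit looks respectable.

That doesn't tell me which way things will go. As a separate matter of experience, this version with default priors can put N about five times too high and β about ten times too low, even when chains agree. Nobody knows why, and other labs' results are mixed. Still, we could be buying kits for people who don't exist, so the plan needs a check first.

I'll keep BEAST2 for the removal rate, where it does better, and add approximate Bayesian computation (ABC) with a tree-shape kernel, which tends to recover N and β more closely. That means time-scaling a maximum-likelihood tree and scoring its similarity to about ten simulated trees per proposal, each pruned to 350 tips, for about 10,000 steps. A higher N and lower β from BEAST2, with similar products, would match the bias. Before any kits are ordered, I'll run both pipelines on simulated alignments like ours and see how far each misses a known N.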